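Glance at an automated vessel count from fluorescent skin, and you might declare the tissue richly branched. Yet software trained on eyes and chick membranes can split one broad vessel into a false network, possibly because its width and texture are unfamiliar. A predictor tends to report the world it was taught.

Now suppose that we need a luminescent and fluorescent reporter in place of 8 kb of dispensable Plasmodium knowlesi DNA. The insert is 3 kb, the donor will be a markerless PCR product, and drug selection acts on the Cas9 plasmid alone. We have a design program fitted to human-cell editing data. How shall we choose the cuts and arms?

Again we are asking a predictor about something outside its education, so its answers will resemble the examples it learned from. Human cells take the place of the eye photographs. The program will see arms 4 kb from a cut, score them as nearly worthless, and push us toward two guides.

We needn't retrain anything, because there is a rough guide for this parasite. Its edited fraction slopes down gently with distance, probably because the absence of canonical end joining leaves donor repair as the main way to survive a cut. Even at 5 kb, expect about a seventh with 400 bp arms and about half with 800 bp. So reach for longer arms first. Cut once in the middle and attach 800 bp on each side, giving a manageable 4.6 kb donor. Allow two to three weeks for recovery, and genotype 8 to 12 clones.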